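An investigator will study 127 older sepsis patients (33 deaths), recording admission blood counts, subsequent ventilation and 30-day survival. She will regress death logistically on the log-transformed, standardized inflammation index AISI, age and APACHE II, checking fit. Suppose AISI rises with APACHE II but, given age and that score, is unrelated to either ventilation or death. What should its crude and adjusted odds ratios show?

Let's follow the number from the admission blood tube. We multiply neutrophils by monocytes and platelets, then divide by lymphocytes. Taking logs compresses the long tail, and standardising makes the odds ratio refer to one standard deviation of log AISI. Neither step changes the ordering of patients, so the link with APACHE II carries through.

In the crude model, we leave severity out. Patients with higher AISI tend to have higher APACHE II scores and, assuming the score predicts death as usual, die more often. AISI therefore gets credit for risk that belongs to severity. When we add age and APACHE II, that shared information is accounted for, leaving only the part of AISI that varies among otherwise comparable patients. By the stated supposition, that part is unrelated to death.

Could some association travel through ventilation, which we have omitted? To confound the adjusted estimate, ventilation would need to be associated with AISI after accounting for age and APACHE II, and we are told it is not. It also follows the blood draw, and there is no remaining association for it to mediate. Omitting a strong outcome predictor can shrink a real odds ratio, but it will not create one here. We could also leave some severity behind by modelling a curved APACHE II relationship as a straight line. That would take appreciable misfit, which her checks address, so any remainder should be small.

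We therefore expect a crude odds ratio above 1 and an adjusted odds ratio near 1. As a rough illustration, a correlation of 0.4 with APACHE II, whose own odds ratio is 2.5 per standard deviation, would give a crude value around 1.4. With 33 deaths, that might not reach significance, and an adjusted estimate of 1 would have an interval of roughly 0.6 to 1.6. AISI would be reflecting severity without adding independent prognostic information, and ventilation need not enter the model.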